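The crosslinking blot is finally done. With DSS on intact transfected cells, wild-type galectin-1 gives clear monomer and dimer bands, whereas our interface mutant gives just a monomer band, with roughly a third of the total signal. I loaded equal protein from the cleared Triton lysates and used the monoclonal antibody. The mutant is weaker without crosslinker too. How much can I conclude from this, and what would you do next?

The result fits weakened dimerisation, but doesn't yet show that the mutant is monomeric. With a third of the signal, its dimer could be below detection, and you have only examined the Triton-soluble pool. Changing a lysine could also reduce DSS capture directly.

I would first find the missing protein. Without DSS, blot equal cell equivalents of whole-cell SDS lysate, Triton supernatant and pellet. Signal in the pellet suggests aggregation. A low total suggests poor expression, degradation or a damaged epitope, and a polyclonal antibody will test the last.

Then repeat the crosslinking with wild-type DNA reduced to match soluble levels, including a dilution series to establish your detection limit. If only wild type gives dimer, you can report reduced dimer capture in cells, ideally backed by SEC-MALS on purified protein.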